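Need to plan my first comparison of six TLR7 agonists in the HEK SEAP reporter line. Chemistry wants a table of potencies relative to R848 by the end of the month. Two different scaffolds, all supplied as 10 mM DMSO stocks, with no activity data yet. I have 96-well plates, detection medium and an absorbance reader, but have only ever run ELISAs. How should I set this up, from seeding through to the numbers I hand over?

I'd run one wide range-finding experiment, then three independent runs on separate days, with a full R848 curve on every plate. Start with eight fivefold dilutions from 30 µM, then switch to ten threefold dilutions centred on each EC50. In duplicate, three compounds plus R848 fill ten columns, leaving two for vehicle and cell-free blanks, so each run takes two plates. Keep them well humidified and rotate positions between runs to limit edge bias.

Make the serial dilutions in DMSO, changing tips each step. Dilute each point 3 µL into 97 µL of medium, check for precipitate, and transfer 20 µL to a clear, flat-bottomed culture plate. Add about 40,000 cells in 180 µL, giving 0.3% DMSO throughout and 30 µM from undiluted stock. Use cells at 50 to 80% confluence, lifted gently in PBS without trypsin.

If your medium is HEK-Blue Detection, suspend the cells directly in it, incubate at 37°C in 5% CO2, and read at 620 to 655 nm at about 8 and 24 hours. If it's QUANTI-Blue, stimulate in growth medium with heat-inactivated serum, which lowers phosphatase background. At those same times, mix 20 µL of supernatant with 180 µL of reagent and read at intervals from 15 minutes to two hours. With either medium, read before the colour saturates, as saturation makes compounds look more potent. I'd want R848 at least fivefold above vehicle, so delay the early reading if needed.

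The two times matter because SEAP accumulates, and a slower scaffold can keep gaining apparent potency after a faster one has settled. Use both from the range-finder onwards, widening the dilutions if needed to cover both plateaus at each.

Subtract blanks, scale vehicle to 0% and the R848 plateau to 100%, and fit four-parameter curves, as for ELISA standards. If the signal falls at high doses, check viability and solubility before excluding those points. Test actives on the parental reporter line to confirm TLR7 dependence.

Relative potency is the R848 EC50 divided by the compound EC50 on the same plate at the same time. Hand over geometric mean EC50s and relative potencies with 95% confidence intervals, maximum response and number of runs. If the early and late ratios agree, report one for that window. If they consistently differ, report each with its time and add a time point to see whether the ratio levels off. Flag partial agonists and incomplete curves, and report inactives as greater than the highest usable concentration.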